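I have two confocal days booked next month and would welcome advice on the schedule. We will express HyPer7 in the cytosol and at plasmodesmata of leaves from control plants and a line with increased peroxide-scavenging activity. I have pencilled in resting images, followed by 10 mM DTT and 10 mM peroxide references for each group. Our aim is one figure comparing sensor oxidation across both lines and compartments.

Spend the first day establishing which low reference works. Extra scavenging does not guarantee a good DTT minimum, because DTT can raise the HyPer7 ratio in peroxidase-rich tissue. Scaling that line to its own DTT value would then understate its oxidation.

For each line and compartment, prepare four treatments: mock, DTT, ascorbate peroxidase (APX) targeted to that compartment, and a matching control without APX. Image mock and DTT three minutes after infiltration. Keep only references that fall reproducibly below their controls, and choose the one that falls furthest. APX needs this test too, as it is not established in altered backgrounds. Do not combine it with DTT in pursuit of a deeper floor.

On the second day, run 0.1–10 mM peroxide without co-expressed APX to confirm saturation. Read at three minutes, before the response fades.

Plot 100 × (R − Rmin)/(Rmax − Rmin) beside the raw ratios. If your line yields no floor, use each compartment's wild-type endpoints for both lines, with matched leaf stage and settings, and state this in the legend. If the maxima disagree, show ratios relative to wild-type mock instead.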